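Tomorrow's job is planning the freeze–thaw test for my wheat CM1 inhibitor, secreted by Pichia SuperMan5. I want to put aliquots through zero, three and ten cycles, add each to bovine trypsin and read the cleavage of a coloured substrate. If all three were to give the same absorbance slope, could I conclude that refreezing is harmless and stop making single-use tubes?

No, because they could all be inactive. CM1 from this strain inhibits neither trypsin nor α-amylase, probably because it is misfolded, so I should expect matching slopes whatever freezing does. First I'll compare dilutions of fresh CM1 and native wheat inhibitors, including buffer and mock-purification controls. If only the native sample inhibits, I'll check for helix by circular dichroism before considering another enzyme. If neither does, I'll troubleshoot the assay and reagents. I'm keeping single-use tubes until fresh CM1 shows dose-dependent inhibition that deliberate damage reduces, and only then testing the cycles.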